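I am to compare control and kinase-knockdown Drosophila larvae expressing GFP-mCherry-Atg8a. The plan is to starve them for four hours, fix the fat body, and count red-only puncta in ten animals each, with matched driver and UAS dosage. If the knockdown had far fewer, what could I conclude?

I would be inferring throughput from a stock, and short-lived things can be scarce however often they form. The bacterial clamp ParB is seldom found closed despite loading well, probably because it reopens rapidly.

For that to mislead me, the reporter would have to vanish before marking countable vesicles. That probably happens in garland nephrocytes, where lower whole-cell GFP is read as more autophagy, although labs disagree and it needs checking there. But my tissue is fat body, where large vesicles form and mCherry persists after acid quenches GFP.

The conventional reading holds. I will count red-only puncta per cell area at one threshold and compare animal means. A clear decrease would indicate reduced autophagic flux during starvation.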